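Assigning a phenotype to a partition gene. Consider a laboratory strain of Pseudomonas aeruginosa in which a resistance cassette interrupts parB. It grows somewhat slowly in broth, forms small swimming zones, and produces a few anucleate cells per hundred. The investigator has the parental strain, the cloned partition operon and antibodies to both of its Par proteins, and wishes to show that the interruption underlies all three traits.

The customary test adds an intact copy and confirms expression, but normal-looking ParA and ParB levels do not predict rescue here. A single-crossover integrant may remain defective in both motility and segregation, wrongly suggesting a second mutation. Plan instead to restore the original locus. Integrate a wild-type sacB construct, counterselect on sucrose, and verify loss of the vector, duplication and cassette by PCR and sequencing. Recovery under matched growth conditions maps the defects to the replaced region. Score the integrant too, since evidence for its failure is narrow and partial improvement is possible.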